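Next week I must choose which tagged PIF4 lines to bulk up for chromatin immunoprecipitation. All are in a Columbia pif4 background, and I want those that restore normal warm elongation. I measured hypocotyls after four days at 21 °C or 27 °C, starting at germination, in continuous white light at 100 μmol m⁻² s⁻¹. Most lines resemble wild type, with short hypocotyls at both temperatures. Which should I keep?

Retest before choosing, with four days at 21 °C followed by four at 21 °C or 27 °C, and include untransformed pif4. Wild type should then respond strongly and pif4 barely. At present CRY1 masks the wild-type response, so failed rescue resembles success.

Brightness, schedule and day length must suit one another. Warming from germination needs about 10 μmol m⁻² s⁻¹ unless days are short, when bright light can work. Do not switch to a cry1 background for extra signal, because its percent response drops below wild type's in dim light or after pre-growth.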